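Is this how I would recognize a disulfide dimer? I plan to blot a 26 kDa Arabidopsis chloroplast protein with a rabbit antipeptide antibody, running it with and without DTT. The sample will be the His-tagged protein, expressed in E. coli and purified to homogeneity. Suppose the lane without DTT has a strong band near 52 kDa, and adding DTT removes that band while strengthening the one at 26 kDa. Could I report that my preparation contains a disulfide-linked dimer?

Patterns like this arise because SDS unfolds proteins but leaves disulfide bonds intact. Two linked chains travel together at roughly twice the monomer mass until a reductant separates them. So yes, you can report a disulfide-linked dimer.

A band of that size does need more care in total leaf extract. When Arabidopsis leaf blots are probed for Rubisco activase, leaving out reductant strengthens a signal near 50 kDa, probably through nonspecific antibody binding to the abundant Rubisco large subunit. There you would want an unreduced knockout lane and independent identification before claiming a complex.

Your protein, however, is purified from E. coli. The tube contains no Rubisco large subunit, and no other leaf protein that could give a signal at that position. You have no need for a plant knockout.

Heat equal aliquots in SDS buffer with and without DTT, and leave empty lanes between them so that reductant cannot spread into the unreduced sample. If the 52 kDa band converts to monomer as you describe, label it as the dimer.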